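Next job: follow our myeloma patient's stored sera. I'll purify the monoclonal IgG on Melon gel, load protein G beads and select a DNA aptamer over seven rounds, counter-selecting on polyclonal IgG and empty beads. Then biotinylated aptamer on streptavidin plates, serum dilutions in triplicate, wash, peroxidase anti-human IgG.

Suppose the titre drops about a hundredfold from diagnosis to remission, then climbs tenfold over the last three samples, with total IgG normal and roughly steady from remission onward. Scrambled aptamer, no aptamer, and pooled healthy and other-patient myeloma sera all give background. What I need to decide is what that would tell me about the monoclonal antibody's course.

A signal in this assay requires something that both binds the aptamer and is recognised by anti-human IgG. The main alternative to the monoclonal antibody is therefore other IgG in the patient's serum, particularly as Melon gel does not separate monoclonal from polyclonal antibody. However, the monoclonal protein should dominate a diagnostic preparation, counter-selection removes common IgG binders, and both control serum pools are blank. To explain the late rise, a cross-reacting species would have to be peculiar to this patient, abundant when the tumour was, fall with treatment and then rebound tenfold. Bulk polyclonal IgG cannot do that while total IgG stays steady. A small cross-reacting fraction could set a floor at remission, but that would make the true fall larger than measured.

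The steady total IgG might itself seem to contradict a tenfold rise. As a rough illustration, 20 g/L at diagnosis would become 0.2 g/L in remission and then 2 g/L. An increase of that size can sit within a normal total of roughly 7 to 16 g/L and be obscured by modest changes in polyclonal IgG.

The supported reading is that the monoclonal antibody fell about a hundredfold and then rose to roughly a tenth of its diagnostic level, taking titre as approximately proportional to concentration. That indicates a deep response followed by re-emergence of the original antibody-secreting clone, which total IgG failed to reveal. Whether it meets formal criteria for progression depends on absolute M-protein concentration and the clinical findings.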